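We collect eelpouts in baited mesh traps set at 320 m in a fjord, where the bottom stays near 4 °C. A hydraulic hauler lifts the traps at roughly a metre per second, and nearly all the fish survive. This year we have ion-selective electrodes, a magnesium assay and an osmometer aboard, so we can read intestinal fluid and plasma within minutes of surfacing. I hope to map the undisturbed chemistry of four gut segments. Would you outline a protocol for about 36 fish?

The most useful equipment aboard will be a chilled live tank. A mesh trap drags fish through the water much as a line does, and such an ascent probably pushes seawater into the gut even in species without a swim bladder. Your instruments would then accurately measure a mixture, with extra Na⁺ and Cl⁻, higher osmolality and less Mg²⁺ toward the front. On your map, that would pass for salt uptake along the intestine.

1. As each trap surfaces, move three quarters of its fish into aerated 4 °C seawater. Measure the remainder immediately and label them as post-capture.
2. Maintain the live fish in quiet tanks at that temperature. Between about nine days and seven weeks is workable, although the shortest adequate period has not been established. Use three sampling dates and see whether the readings have stopped changing.
3. Give fish at least four days without food or handling before sampling. Log gut contents throughout, particularly as freshly trapped fish may contain bait.
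4. Collect blood, euthanise, isolate the four segments, and spin the solids out of each fluid sample. Keep instruments, calibration and processing the same for both groups.
5. Set each gut osmolality beside that animal's plasma value. Near equality is expected at rest. Suspect seawater when the first segment is roughly 100 mOsm/kg higher, rich in Na⁺ and poor in Mg²⁺.
6. Gauge the mixing from first-segment Na⁺, using seawater fraction ≈ (post-capture − recovered)/(seawater − recovered). Measure the fjord water for this calculation.
7. Analyse group, segment and their interaction, treating segments as repeated measurements within fish.

Draw the map from recovered fish, and show the shipboard readings alongside as the capture-affected state. That comparison will also show how large the disturbance is with your species and gear. It cannot exclude a true depth effect, because the tank fish are no longer under pressure.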